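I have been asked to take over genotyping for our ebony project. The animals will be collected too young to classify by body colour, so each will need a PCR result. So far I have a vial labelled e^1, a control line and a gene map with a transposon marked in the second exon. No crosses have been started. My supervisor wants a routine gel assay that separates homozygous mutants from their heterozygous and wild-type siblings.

My instinct is to flank the marked insertion, but that annotation is an unreliable target in e^1. Mutant DNA can give the same size band as control DNA. Would a transposon primer save me? No, because homozygotes would keep the normal band and at best pass for heterozygotes.

Other people's results are mixed, so I will try the flanking pair on dark adults from this vial. A normal band would rule out the assay, without meaning that the gene works.

If we only need loss of function, I would rather obtain e^11 now. I can find its roughly 500 bp deletion by tiling PCRs and sequencing the short product. Flanking primers giving 950 bp in controls should then give around 450 bp in mutants, and I must see both in single known heterozygotes. Its mRNA runs high while its protein is undetectable, so any expression check should be a western.

Changing alleles could change the phenotype, so I will outcross about six generations and confirm key findings by RNAi. If e^1 is compulsory, I need a validated linked polymorphism.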